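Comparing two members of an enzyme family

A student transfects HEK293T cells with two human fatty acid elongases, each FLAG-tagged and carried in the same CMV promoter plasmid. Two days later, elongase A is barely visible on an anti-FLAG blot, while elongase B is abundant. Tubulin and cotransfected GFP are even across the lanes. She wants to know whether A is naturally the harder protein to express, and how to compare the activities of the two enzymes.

Each band is the product of a transcript built partly from vector and partly from insert. The combination can affect translation or mRNA stability, so one backbone may restrict a coding sequence severely while barely hindering its relative. Replicates repeat that pairing, and tubulin and GFP do not report on it. Even a large gap may disappear in another backbone. Evidence for this is limited, and its frequency and mechanism are unsettled, so test it directly before studying turnover or translation.

1. Move both coding sequences into a second vector, preserving their tags and Kozak sequences. This is the decisive step. Compare the sequences between promoter and start codon, and select a vector with a different 5′ untranslated region. The promoter may remain CMV.

2. Transfect all four constructs in parallel, using at least two preparations of each plasmid. Blot serial dilutions of the lysates to establish that faint and strong bands are both quantifiable.

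3. Normalize FLAG to loading and calculate R = A/B within each vector. Compare R across independent experiments, or test the protein-by-vector interaction on log signals.

4. If R shifts, report that relative expression is vector dependent. If it approaches one, neither elongase should be called inherently poorly expressed. A persistent gap makes an intrinsic cause more plausible and justifies measuring mRNA and turnover.

5. Compare activities at matched, measured protein levels, even if each enzyme needs its own vector. Subtract the activity of control cells, and confirm specificity with a catalytically dead mutant that expresses normally. Equally abundant enzymes may still differ greatly in activity.

Until a second backbone has been tested, the student should name her plasmid and state only that A accumulated less than B from it in HEK293T cells, adding that the difference may depend on the construct.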